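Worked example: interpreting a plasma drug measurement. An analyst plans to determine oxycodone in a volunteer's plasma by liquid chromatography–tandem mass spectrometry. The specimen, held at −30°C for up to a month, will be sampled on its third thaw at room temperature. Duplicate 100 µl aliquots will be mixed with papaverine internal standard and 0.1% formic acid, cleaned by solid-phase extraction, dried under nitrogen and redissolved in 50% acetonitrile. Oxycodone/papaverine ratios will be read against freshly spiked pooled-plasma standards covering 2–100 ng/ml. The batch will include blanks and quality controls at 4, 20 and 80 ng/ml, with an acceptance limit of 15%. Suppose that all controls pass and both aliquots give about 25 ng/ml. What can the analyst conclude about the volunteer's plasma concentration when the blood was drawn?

The oxycodone first has to survive the journey from blood draw to assay. Fresh standards do not share the specimen's month of storage and three thaws, so any loss at this stage would go uncorrected. Oxycodone, however, has no ester for plasma enzymes to hydrolyse and lacks the easily oxidised free phenol of morphine. Its metabolism occurs mainly in the liver and effectively stops on collection, and it is not especially prone to sticking to tubes. A meaningful error would require a loss of about 15%, or 4 ng/ml, which is unlikely at −30°C with brief thaws and proper mixing.

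The reverse possibility is that metabolites, absent from the standards, add to the signal. Noroxycodone and oxymorphone differ from oxycodone in mass and will not be remethylated in the tube. An N-oxide could in principle revert to the parent, but it is a minor metabolite, and substantial conversion is unlikely under such mild handling.

Next, acidification and extraction release the modestly protein-bound drug, so the assay measures total oxycodone. Some may be lost in the wash, left on the sorbent or incompletely redissolved, and residual plasma components may suppress ionisation. Papaverine need not track these effects perfectly, but the plasma standards pass through the same steps. Only the difference between this volunteer's plasma and the pool remains. Pooled controls do not test that difference, but after clean-up it is likely to be within ordinary assay error. The final ratio falls well inside the calibration range, close to the passing 20 ng/ml control.

The analyst can reasonably conclude that the total plasma oxycodone concentration was about 25 ng/ml when the blood was drawn. Taking the 15% acceptance limit as a rough guide gives about 21–29 ng/ml, and no correction for storage or thawing is warranted.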